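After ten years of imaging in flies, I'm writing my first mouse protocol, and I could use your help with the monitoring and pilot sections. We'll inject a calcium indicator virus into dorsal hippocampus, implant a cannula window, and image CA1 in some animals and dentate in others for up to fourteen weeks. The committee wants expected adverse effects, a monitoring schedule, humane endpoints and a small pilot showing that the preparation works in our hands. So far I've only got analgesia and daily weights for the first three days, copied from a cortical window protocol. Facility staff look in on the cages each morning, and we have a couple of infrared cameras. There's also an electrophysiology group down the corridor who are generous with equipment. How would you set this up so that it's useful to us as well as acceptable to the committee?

I'd build both sections around the full fourteen weeks, because some problems appear late. List pain, weight loss, bleeding, infection, implant loss and seizures. Hippocampal injury and strong indicator expression can both cause abnormal activity, including travelling calcium waves in mice that look normal. For dentate, specify GCaMP6f, since strong GCaMP6s or jGCaMP8s expression can make granule cells hyperexcitable and cause generalized, sometimes fatal seizures. Even 6f isn't proven harmless.

Check twice daily for three days with analgesia, weigh daily for a week, then score weight, posture, wound and implant twice weekly. Morning checks will miss most seizures, so add overnight infrared video weekly. Agree endpoints with your vet, typically 20% weight loss (review at 10 to 15%), implant loss, unresponsive pain or infection, persistent neurological deficits, and repeated seizures or one lasting several minutes.

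Pilot about four mice per region for the whole period, split between two doses, perhaps 1 and 5 × 10^12 vg/ml, after practising on cadavers with an experienced surgeon. Image every week or two for clarity, filled nuclei, waves and synchronous bursts. Ask your neighbours to record hippocampal field potentials with video in a subset, early and late, including a couple of window-only controls to separate surgery from virus. Give the dentate mice and a couple of GFP controls 24 to 48 hours of video EEG/EMG weekly, because seizures can peak around weeks six to eight, possibly earlier with implants, then subside. Write those electrodes into the protocol now.

Finish with histology for placement, cell loss and gliosis. Define success beforehand, such as three of four mice with stable fields and none with epileptiform activity. Take the lowest usable dose, and request a dose range so you can adjust without an amendment.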